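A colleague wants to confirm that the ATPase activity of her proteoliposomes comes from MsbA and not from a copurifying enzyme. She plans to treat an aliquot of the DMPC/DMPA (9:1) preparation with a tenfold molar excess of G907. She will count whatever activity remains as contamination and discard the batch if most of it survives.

This rule could condemn a pure batch. MsbA itself needs roughly a 300-fold excess of G907 to be substantially inhibited in her lipids, even though it is stable and active there. The tenfold dose is effective in POPE/POPG (4:1).

She should put some of the same purified protein into each mixture, then assay both with vehicle and with 10-, 100- and 300-fold G907. The amount of lipid per protein, the temperature and the preincubation must match. The highest dose needs checks for aggregation and membrane disruption, since it has yet to be shown harmless.

Inhibition at a much lower dose in POPE/POPG supports MsbA as the source, and the identity test should then use those lipids. Low-dose inhibition in both would let her retain her recipe. With no inhibition in either, she should verify the compound and assay before blaming contamination. Even an effective dose may leave some MsbA activity, so the remainder cannot all be assigned to other enzymes.

She should keep the batch and run both series before judging it.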